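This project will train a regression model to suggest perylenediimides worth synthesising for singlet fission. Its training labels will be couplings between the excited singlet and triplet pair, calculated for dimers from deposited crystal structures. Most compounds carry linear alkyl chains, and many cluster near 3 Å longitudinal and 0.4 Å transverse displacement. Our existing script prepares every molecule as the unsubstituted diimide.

Before generating labels, we will inspect intact dimers for chains overlying the partner's π core. These can shift couplings up to about twofold either way while barely affecting excitation energies, so bare cores could teach the regression a false ranking. Methyl misses the same contacts. We will retain chains through the contacting atoms, at least to ethyl, in their crystal geometry. Because ethyl is only lightly validated, each affected coupling will be checked against the full substituent at one affordable level, and caps will be lengthened wherever they disagree.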